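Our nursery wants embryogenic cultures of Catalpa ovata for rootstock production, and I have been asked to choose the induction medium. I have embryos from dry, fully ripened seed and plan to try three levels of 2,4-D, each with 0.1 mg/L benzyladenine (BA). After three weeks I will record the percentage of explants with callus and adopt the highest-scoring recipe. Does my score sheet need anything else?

Best answer: That percentage could crown a medium whose callus is dying. In the related C. bungei, mature embryos on 2,4-D with little cytokinin tend to make only brown, short-lived tissue. Add a treatment of MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, and give green, yellow and brown callus separate columns. Save compact green tissue, which in C. bungei can turn embryogenic after cytokinin-rich passages on DKW medium and then MS. Your species may differ, so retain the 2,4-D treatments and let embryo production decide.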